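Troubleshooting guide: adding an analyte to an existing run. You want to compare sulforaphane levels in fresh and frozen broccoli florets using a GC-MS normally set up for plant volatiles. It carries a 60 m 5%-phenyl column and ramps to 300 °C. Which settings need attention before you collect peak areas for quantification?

Change the oven program first. On that ramp, expect a weakened sulforaphane peak preceded by a broad m/z 113 hump. The hump is 3-butenyl isothiocyanate, produced by heat within the column, so it persists when the inlet and transfer line are cooled. Severity across columns is uncertain. Contamination might contribute, but the remedy works either way. Use a 225 °C inlet with a 20:1 split, program 70 to 150 °C at 10 °C/min, and hold for 60 minutes. Go hotter only once sulforaphane has finished eluting.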